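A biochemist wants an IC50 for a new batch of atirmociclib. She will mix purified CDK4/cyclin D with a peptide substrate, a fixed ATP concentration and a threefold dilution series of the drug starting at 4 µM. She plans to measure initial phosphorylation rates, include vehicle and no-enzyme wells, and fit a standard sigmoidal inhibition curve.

**1. Is a steadily falling curve appropriate all the way to 4 µM?**
Yes. That assumption fails for several E2F-regulated proteins in RB-proficient prostate cancer cells, where a day at 4 µM leaves more protein than lower doses do. Her wells contain one purified kinase, and she measures its activity directly. No cellular protein levels or cell-cycle distributions enter the signal.

**2. Does the drug's activity against other CDKs call for extra controls?**
No. Atirmociclib does inhibit CDK6 and CDK9, and more weakly CDK2 and CDK1, but those enzymes are absent. Vehicle wells define full activity and no-enzyme wells define background. As in any such assay, she should keep solvent constant and work where product accumulates linearly.

**3. How should she obtain the IC50?**
She subtracts background, expresses rates as percentages of vehicle and fits activity = bottom + (top − bottom)/(1 + ([I]/IC50)^h), where [I] is the drug concentration and h is the slope. She should fit the whole series as planned and report the IC50 with its confidence interval and the ATP concentration.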